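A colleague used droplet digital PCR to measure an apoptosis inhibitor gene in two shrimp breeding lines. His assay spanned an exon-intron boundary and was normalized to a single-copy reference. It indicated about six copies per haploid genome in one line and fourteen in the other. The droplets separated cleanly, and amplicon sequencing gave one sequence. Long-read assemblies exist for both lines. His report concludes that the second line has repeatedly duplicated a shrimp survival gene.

The measurement may be accurate, but droplets count targets wherever they reside. Large integrated DNA viruses can carry apoptosis inhibitor genes with introns, so this assay could be counting viral insertions.

Before accepting the conclusion, locate the amplicon in both assemblies and align the surrounding regions, checking them against known viruses and repeats. Where neighboring genes also repeat, extend a consensus from BLASTN matches until both ends emerge, ideally with three loci supporting every stretch. Use protein and profile searches to look for viral polymerase, capsid and envelope genes.

Next, count that whole unit in each line as nonoverlapping matched bases divided by consensus length. Half the number of element-host junctions provides a second estimate. If the lines differ by about eight elements, the element could explain the entire PCR difference. Verify this by placing each target inside or outside it.

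The revised report should give viral, host and unresolved copies separately. Only nonallelic host copies bear on host duplication, and a survival benefit would need its own evidence.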